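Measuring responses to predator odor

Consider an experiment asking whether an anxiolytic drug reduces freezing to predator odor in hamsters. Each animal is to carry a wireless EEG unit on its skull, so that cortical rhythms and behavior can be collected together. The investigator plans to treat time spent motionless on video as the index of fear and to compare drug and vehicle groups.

Immobility scoring fails when rest looks like freezing. This occurs in mice, adult males included, that prop a transmitter on the floor or wall with the nose lowered or head tilted. Hamsters could prove susceptible as well.

Begin by filming three or four implanted, odor-naive animals from the side, for complete sessions with and without the unit, in counterbalanced order. If it introduces propping or increases immobility, try reducing or supporting the load, and film again to learn whether that worked. Where ambiguous postures continue, test the drug's effect on freezing in separate hamsters without units.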